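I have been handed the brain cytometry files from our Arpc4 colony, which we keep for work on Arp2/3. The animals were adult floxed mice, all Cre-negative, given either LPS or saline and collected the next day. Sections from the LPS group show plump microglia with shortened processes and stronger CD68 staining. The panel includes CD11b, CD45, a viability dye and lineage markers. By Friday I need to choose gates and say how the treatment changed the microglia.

Would anything make CD11b a poor identifier here? It can become one when microglia develop without Arp2/3. Those cells can look reactive yet stay CD45-low, with a subset losing enough CD11b to leave the normal gate. But these mice have no Cre, so the floxed gene was never deleted. I am looking at ordinary inflammation in cells that developed with the complex intact.

I will therefore use the standard analysis, expecting the microglial cloud to hold together and probably move toward higher CD11b and somewhat higher CD45.

I will select live singlets, remove cells positive for CD3, CD19, Ly6C or Ly6G, and gate CD11b-positive cells with low to intermediate CD45. The upper CD45 boundary needs the most care, since activated microglia can approach the CD45-high macrophages. I will count those brighter cells separately.

For each mouse, I will record microglial frequency and median CD11b and CD45 intensity, then compare LPS with saline using the animal as the replicate. Those comparisons and representative plots will cover Friday's report.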